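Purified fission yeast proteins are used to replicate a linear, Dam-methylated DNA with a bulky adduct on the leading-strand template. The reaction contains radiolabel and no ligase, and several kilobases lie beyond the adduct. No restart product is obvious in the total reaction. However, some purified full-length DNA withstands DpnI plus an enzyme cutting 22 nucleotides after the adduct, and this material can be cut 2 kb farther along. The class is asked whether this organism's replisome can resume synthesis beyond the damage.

**1. Do these digests establish restart?**

No. Lagging-strand daughters can resist the close cut and are also duplex at the distant site.

**2. Which digest would discriminate better?**

Stagger three different sites from about 20 to 85 nucleotides, adding enzymes cumulatively. Restart gaps can span them all, while most contaminants are cut. These distances have only qualitative support in one system, so test each combination.

**3. What decides the matter?**

Resolve the resistant band in a denaturing second dimension. Use the shortest window retaining stalled and restart strands without Okazaki fragments. Shorter gaps will go undetected.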